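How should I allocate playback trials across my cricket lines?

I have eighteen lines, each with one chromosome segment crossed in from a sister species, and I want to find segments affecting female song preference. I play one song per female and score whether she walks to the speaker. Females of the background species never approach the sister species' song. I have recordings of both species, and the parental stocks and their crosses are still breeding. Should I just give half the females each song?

Give half of each line's females the background species' song and the other half the song of F1 hybrid males. Keep the sister species' song for a small check.

That song may fail on several features at once, such as pulse rate and chirp pattern. One segment could change a female's response to one feature and still leave her unwilling to walk. A less extreme song gives that change a chance to show.

Pilot the hybrid recording first. It must retain the donor features of interest and attract segment-free females sometimes, though clearly less often than their own song does. Confirm that females with the whole donor chromosome reverse the ranking. This design has little evidence behind it, so those checks matter in crickets.

For each line, calculate the proportion approaching hybrid song minus the proportion approaching background song. Run Fisher's exact tests with Holm correction, and look for positive values that stand apart from the other lines. Avoid using the pure stock as your baseline, because carriers that walk less toward any sound can appear less choosy.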